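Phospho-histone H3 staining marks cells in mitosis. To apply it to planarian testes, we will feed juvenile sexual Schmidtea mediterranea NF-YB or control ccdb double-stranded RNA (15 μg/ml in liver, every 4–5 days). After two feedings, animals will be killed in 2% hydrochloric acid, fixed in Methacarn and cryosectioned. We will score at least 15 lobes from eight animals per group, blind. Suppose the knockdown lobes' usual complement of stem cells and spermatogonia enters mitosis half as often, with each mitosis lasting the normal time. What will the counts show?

The number of cells caught in mitosis is approximately the number of cells available, multiplied by their rate of entry into mitosis and by its duration. Loss of stem cells would lower the count just as slower entry would, and the two could be confused. Mimicking a halving would require losing about half the dividing population, however, and these lobes have their usual complement. That concern belongs to longer knockdowns and does not apply here.

The next question is whether processing alters the signal. Hydrochloric acid kills the animals and strips mucus, but acid can also extract histones. That takes far longer than the usual brief, cold treatment, and phosphoserine is stable under such conditions. Methacarn then precipitates proteins in place, and its methanol, chloroform and acetic acid remove lipid and shrink tissue without removing the phosphate. Acid killing followed by this kind of fixation is routine for planarian phospho-histone H3 staining. Cryosectioning samples only part of each lobe, but does so equally in both groups. Liver feeding stimulates proliferation, and the control receives the same meals on the same schedule. None of these steps should erase a twofold difference.

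The antibody also labels cells other than the intended ones, namely meiotic cells and dividing neoblasts. An unchanged background of these equal to the control spermatogonial signal would turn a 50% reduction into 25%. Juvenile lobes consist mainly of stem cells and spermatogonia, though, and neoblasts lie outside the lobe boundary, so the background should be small when lobes are outlined with a nuclear stain.

Knockdown lobes should therefore show about half as many phospho-histone H3-positive cells as controls, both per lobe and as a fraction of stem cells and spermatogonia. Because spermatogonia within a cyst divide together, positives will often occur in clusters, with more empty lobe sections in the knockdown, but the average will reflect the halved rate of entry.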